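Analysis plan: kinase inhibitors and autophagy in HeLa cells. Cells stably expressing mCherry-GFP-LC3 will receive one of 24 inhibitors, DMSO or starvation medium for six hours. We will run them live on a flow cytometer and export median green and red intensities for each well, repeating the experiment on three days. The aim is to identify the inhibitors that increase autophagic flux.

These signals arise as lysosomes first quench GFP and then degrade mCherry. Both can fall almost equally within six hours, so their ratio can cancel real flux.

We will therefore score each channel separately, treating cells expressing mCherry-GFP without LC3 identically to correct for nonspecific changes. For each line and channel, F = treated/same-plate vehicle intensity, and R = F(LC3)/F(control). Autolysosome formation is 1 − R(GFP), and degradation is 1 − R(mCherry). GFP loss will select candidates, with mCherry loss supporting complete flux.

Because findings differ between laboratories, we will first check both channels over a starvation time course.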